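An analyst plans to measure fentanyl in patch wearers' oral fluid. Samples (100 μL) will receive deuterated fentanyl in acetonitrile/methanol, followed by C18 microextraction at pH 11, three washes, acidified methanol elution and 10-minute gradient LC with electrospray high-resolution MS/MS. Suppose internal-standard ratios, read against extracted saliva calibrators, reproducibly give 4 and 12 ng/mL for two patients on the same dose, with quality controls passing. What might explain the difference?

The threefold difference is most likely real, and it reflects how the two patients absorb fentanyl, clear it and pass it into saliva. The same patch dose does not produce the same oral-fluid concentration in everyone.

Plasma levels can differ severalfold to begin with. Delivery depends on skin permeability, adhesion, skin temperature and time since the patch was applied, and fever or a heating pad can raise it substantially. Clearance depends mainly on CYP3A4 and liver function, so an inhibitor such as clarithromycin raises concentrations, while an inducer such as carbamazepine lowers them.

Transfer into saliva adds further variation. Fentanyl is a lipophilic base with a pKa of about 8.4. Its uncharged form crosses membranes and becomes trapped by protonation in saliva, which is usually more acidic than blood. At equilibrium, a fall in salivary pH of about half a unit would raise the concentration roughly threefold, enough to explain the whole gap with identical plasma levels. Flow rate matters too, since stimulated saliva is more alkaline.

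Could one patient's saliva simply suppress the electrospray signal or extract less well? That would alter raw peak areas, but deuterated fentanyl is added before extraction and essentially co-elutes with the drug, so both are affected together and their ratio is preserved. With extracted saliva calibrators, passing controls and reproducible results, the remaining error should be roughly 15 to 20%, far short of threefold.

The analyst can therefore report 4 and 12 ng/mL as measured. The difference alone does not imply extra use by one patient or missed patches by the other, nor does it establish a threefold difference in blood. Patch timing, medication lists, salivary pH and a paired plasma sample would show which cause dominates.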